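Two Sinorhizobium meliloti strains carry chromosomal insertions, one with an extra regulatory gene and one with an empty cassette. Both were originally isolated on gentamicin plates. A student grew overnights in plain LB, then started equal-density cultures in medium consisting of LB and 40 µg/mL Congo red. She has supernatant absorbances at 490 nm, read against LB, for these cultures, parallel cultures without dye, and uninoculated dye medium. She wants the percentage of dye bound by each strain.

Begin with a balance: the dye added ends up dissolved, bound to cells and matrix, or precipitated. Centrifugation removes the last two together, so missing dye measures binding only when precipitation is negligible.

That condition can fail when gentamicin is kept in the dye medium to maintain a plasmid, since it can precipitate Congo red. Here the antibiotic was used only on the isolation plates, and both the overnights and the assay were free of it. The ordinary calculation therefore applies to the readings she already has.

Within the instrument's linear range, absorbance is proportional to dissolved dye. The uninoculated medium gives C, which represents all the dye available. A culture supernatant gives S, the sum of the remaining dye and any absorbing compounds the cells released. The culture without dye gives B, an estimate of that background.

The remaining dye thus contributes S − B, and the fraction still dissolved is (S − B)/C. The rest was bound, which gives:

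Percent bound = 100 × [1 − (S − B)/C].

She should calculate this for each culture, normalize to biomass if growth differed, and compare the strains.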